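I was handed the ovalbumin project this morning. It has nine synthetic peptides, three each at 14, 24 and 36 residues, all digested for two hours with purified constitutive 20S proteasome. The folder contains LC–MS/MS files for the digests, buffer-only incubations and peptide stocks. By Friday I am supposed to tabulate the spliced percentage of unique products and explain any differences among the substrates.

My first instinct is that the 36-mers should lead, since they allow the most pairings. But every substrate has just two ends, and products keeping an end run about half spliced, versus around 13% for internal ones. Added length mostly brings ordinary cleavage products, so I should expect the 14-mers to lead.

My table therefore needs more than one column. I'll count anything containing the first or last substrate residue, in either splice partner, as terminal, and flag uncertain mappings. For each substrate I'll report the terminal fraction w and the spliced fractions T (terminal) and I (internal), with the total given by wT + (1 − w)I.

Before counting, I must clean the lists. Subtracting buffer-only hits won't catch synthesis impurities that look spliced once digested. I'll search the stocks for deletions and other faulty precursors, drop products sharing their junctions, and request independently synthesized substrate to confirm key hits.

The end explanation is only inferred, so I'll plot all three fractions against length, resampling whole substrates for error bars. Falling w with steady T and I would support it.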